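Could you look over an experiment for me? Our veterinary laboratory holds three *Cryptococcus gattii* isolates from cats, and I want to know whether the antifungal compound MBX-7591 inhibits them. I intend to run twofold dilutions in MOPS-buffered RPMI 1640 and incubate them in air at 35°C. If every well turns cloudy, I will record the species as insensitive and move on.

Add a plate in 5% CO2 for each isolate. In the related yeast *Cryptococcus neoformans*, MBX-7591 inhibits broth growth under CO2 but does little in air. Whether *C. gattii* shares this behavior is an open question, but if it does, your plan would discard an active compound.

1. Make duplicate dilution plates in RPMI 1640 with 165 mM MOPS at pH 7. Stay within solubility, omit fatty acid supplements, and include drug-free and medium-only wells.
2. Seed both from one suspension at 1,000 cells/mL in 200 µL per well, and apply gas-permeable membranes.
3. Hold one in air and one in 5% CO2 at 35°C for 72 hours.
4. Find each minimum inhibitory concentration (MIC), the lowest concentration without visible growth, using that plate's own controls.

If controls grow poorly or the pH shifts, repeat with another isolate or pH-matched medium. Otherwise, accept a repeatable drop of fourfold or more in CO2 as real, and list both MICs. Record an isolate as insensitive only when both plates are negative.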